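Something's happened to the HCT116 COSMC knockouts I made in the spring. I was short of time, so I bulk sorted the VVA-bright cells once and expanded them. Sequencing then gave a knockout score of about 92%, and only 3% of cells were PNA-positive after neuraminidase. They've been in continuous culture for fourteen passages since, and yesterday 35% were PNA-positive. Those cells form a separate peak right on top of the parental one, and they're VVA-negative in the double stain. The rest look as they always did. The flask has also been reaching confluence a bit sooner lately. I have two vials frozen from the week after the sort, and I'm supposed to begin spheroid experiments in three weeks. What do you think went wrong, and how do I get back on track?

Almost certainly, cells with working COSMC survived the sort and have outgrown your knockouts. Going from 3% to 35% over fourteen passages takes only about a 23% advantage per passage, which fits the earlier confluence. Three weeks should be enough to recover.

1. Thaw one vial now and keep the other in reserve. It still contains that 3%, so it needs sorting too.
2. After five to seven days, treat with neuraminidase, double stain and sort VVA-bright, PNA-negative cells in purity mode. Gate singlets tightly, because lectins clump cells and let wild-type ones hitchhike. Mock-sort parental cells as your control.
3. At the same session, put single cells into two 96-well plates. Validated clones will take four to six weeks, and are your fallback if the pool drifts again.
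4. Restain in week two, aiming for under 0.5% PNA-positive cells, and re-sort if needed. Sequence, test for mycoplasma and freeze about ten vials.
5. Start spheroids within five passages of sorting, returning to frozen stock for later runs.

Keep the current flask until the thaw is growing well, since you can sort its knockouts if necessary, and treat recent data from it as coming from a mixture. Also stain a few dissociated spheroids at the endpoint, because any remaining wild-type cells could expand during the experiment itself.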